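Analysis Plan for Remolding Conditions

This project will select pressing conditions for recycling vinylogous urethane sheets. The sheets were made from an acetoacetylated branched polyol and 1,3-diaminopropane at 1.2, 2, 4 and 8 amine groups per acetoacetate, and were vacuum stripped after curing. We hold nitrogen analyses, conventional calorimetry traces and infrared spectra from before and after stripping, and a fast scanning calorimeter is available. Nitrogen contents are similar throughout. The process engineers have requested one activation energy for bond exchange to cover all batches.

First, plot Tg against feed and keep the batches separate unless they prove to be equivalent networks. Similar nitrogen contents do not justify pooling. When supplied in excess, 1,3-diaminopropane often binds at one end and can apparently cyclize onto that same enamine. The resulting six-membered aminal keeps its nitrogen through stripping but provides no crosslink. We therefore expect Tg to be highest near 1.2 and to decline at large excess. A pooled activation energy could be assigned to sheets that scarcely exchange.

Second, locate the maximum by adding feeds of 1.0, 1.5 and 2.5, and report every transition width. Include a long ether diamine series, which should reach a plateau because it cannot close a favorable ring.

Third, examine the paired spectra. Bands near 1649 and 1597 cm⁻¹ indicate enamine. Flag possible aminal wherever 1739 cm⁻¹ reappears with a band near 1238 cm⁻¹, using the ketone at 1714 cm⁻¹ to recognize unreacted acetoacetate.

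Fourth, measure swelling or rubbery modulus for each batch. Support for the aminal is indirect and limited to one polymer, so these measurements will decide whether connectivity differs.

Fifth, test each batch for exchange. Cool at a fixed rate within 0.005–0.1 K/s, heat at several rates β from 50 to 1000 K/s, and seek a second endotherm above the glass transition. For each event, regress ln(β/T²) on 1/T, with T in kelvin, and multiply the slope by −R to obtain Ea. Where no second event appears, report that exchange was not detected and assign no value.

Finally, give the engineers values by feed, and base pressing conditions only on batches that show both crosslinking and exchange.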